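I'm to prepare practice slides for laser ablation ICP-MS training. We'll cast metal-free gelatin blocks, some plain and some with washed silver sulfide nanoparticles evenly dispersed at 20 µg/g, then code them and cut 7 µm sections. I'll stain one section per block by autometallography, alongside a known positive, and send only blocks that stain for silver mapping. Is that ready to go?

One chemically choosy test will decide what gets measured, which loses samples whenever the target also comes in a form that it ignores. Photoelectron measurements can likewise miss one excited state of a molecule, possibly because the light can't ionise it.

In human locus ceruleus, this shortcut fails. Perhaps over half of unstained cases map positive, mostly for silver, probably held in compounds that won't develop. There I'd need both methods on everything, plus a silver-removal control before naming the grains.

But hidden metal of that kind requires a second form, and these blocks have just one. Silver sulfide is exactly what autometallography develops, and even dispersal makes each section representative. With no mercury or bismuth added, the grains' identity isn't in question either. The plan is ready. I'll stain, set aside the negative blocks, and book the laser for the positive ones.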